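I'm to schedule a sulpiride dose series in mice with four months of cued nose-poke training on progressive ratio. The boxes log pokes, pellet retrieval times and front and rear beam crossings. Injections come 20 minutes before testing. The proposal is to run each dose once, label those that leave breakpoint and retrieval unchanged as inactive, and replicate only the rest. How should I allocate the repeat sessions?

The allocation hangs on a filter made entirely of overlearned acts. These can outlast spontaneous movement under dopamine blockade, probably because rehearsal protects them. Poking and retrieving both qualify, so I might drop doses that already suppress activity and put the threshold too high. Touchscreen mice show this split, but with nose-poke holes I can only suspect it.

I'll make two predictions for marginal doses: task measures hold, and beam rates fall. To check, I'll calculate crossings per minute, front and rear separately, against vehicle sessions run within this series. Any dose that lowers either activity or performance gets repeats. Where only activity falls, I'll reserve a pilot at 40 minutes before going higher. No dose gets labelled inactive on breakpoint and retrieval alone.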